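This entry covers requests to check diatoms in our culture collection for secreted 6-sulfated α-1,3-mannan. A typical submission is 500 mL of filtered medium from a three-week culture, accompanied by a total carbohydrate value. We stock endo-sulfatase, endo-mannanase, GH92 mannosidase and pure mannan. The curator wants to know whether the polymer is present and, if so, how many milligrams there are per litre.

1. **Always purify by anion exchange first.** Load 200 mL, wash with 1.35 M NaCl, elute with 2.5 M and desalt. Concentration and dialysis alone retain other polymers, and active enzymes can fail completely on that material. New enzyme stocks, matching replicates and abundant carbohydrate do not rule this out.

2. **Locate the mannan for each new strain or resin.** Collect salt steps and find the mannose-rich ones by acid hydrolysis, because elution may shift.

3. **Digest the fraction.** Use the three enzymes in excess (0.01–0.1 mg/mL) in 10 mM MOPS, pH 7.5, containing 0.5 M NaCl and sea salts to provide calcium. Run a heat-inactivated control to measure background.

4. **Match the assay to the product.** Digestion gives mostly mannose-6-sulfate, so use PAHBAH. A free-mannose assay requires an exo-acting mannose-6-sulfate sulfatase as well. To confirm digestion by fluorophore-assisted electrophoresis, look for a ladder after the two endo-enzymes and the sulfated monomer after GH92.

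5. **Calculate the concentration.** Subtract the control and read the mass from a curve of digested pure mannan. Pass a known amount through the column to measure recovery, expecting roughly 80%. Then use concentration = eluate mass / (fractional recovery × culture volume). Do not rely on preparative yield, which can be severalfold too low.

6. **Challenge every negative.** Add equal amounts of standard to the purified sample and to buffer. A smaller gain in the sample means that interference remains and more purification is needed.

7. **Word the report carefully.** Enter "not detected" only with purification, a suitable assay and good spike recovery. Otherwise enter "inconclusive" and repeat. Mannans of other structures are not excluded.

Support for the inhibition is limited and qualitative, and fucans are only a suspected cause. Quantification is also little tested across species, so perform the recovery and spike checks on each unfamiliar strain.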